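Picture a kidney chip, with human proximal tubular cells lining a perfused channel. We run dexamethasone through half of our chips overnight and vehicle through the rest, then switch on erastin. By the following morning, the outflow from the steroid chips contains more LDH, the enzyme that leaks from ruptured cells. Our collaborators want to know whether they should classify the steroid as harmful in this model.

Before you answer, keep the pumps running. That morning sample tells you which cells began dying first, and the ranking may flip by evening. Why? The steroid pulls in two directions. It lowers glutathione, weakening the defenses, while its receptor turns up ferritin, which stores away reactive iron. With a slow inducer, the shortage of iron seems able to win eventually.

So collect outflow until the control channels are mostly dead. Add up the released LDH, divide by the total including a final lysis, and subtract from one to estimate survival. At each collection, divide steroid survival by vehicle survival within the same batch. Below one is harm, and above one is protection. To say the effect reversed, you need both, plus a treatment-by-time interaction. Pool all your outflow and you lose that history.

Set aside chips for early and late measurements of labile iron, ferritin and glutathione, some with steroid alone. We know this pattern from just one cell line, and its cause is unproven, so add iron back and see whether protection disappears.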